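Dear colleague,

Denoising software is meant to remove the effects of head movement from brain scans. One popular program begins from a random guess and removes different components on each run. Resampling participants from a single run never reveals that variation, although it can overturn a ranking of methods.

Retinal imagers measure how long fluorescence lasts. Pooling each cell's photons gives longer lifetimes than fitting small groups of pixels, possibly because sparse counts miss the late glow. Both methods pass their own checks. The mechanisms differ, but in neither field can a check within one analysis tell you what another would give.

That brings me to your proposal.

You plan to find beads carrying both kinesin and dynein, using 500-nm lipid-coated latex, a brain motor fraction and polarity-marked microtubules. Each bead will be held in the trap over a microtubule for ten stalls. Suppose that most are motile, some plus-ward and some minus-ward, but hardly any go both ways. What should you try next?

Your ten readings have one starting condition in common, so adding more would mostly confirm that condition's answer. The way a bead lands is your random guess, and its clean stalls reassure you much as a good fit does. Only about 8% of its surface is within reach of the microtubule, and attached motors and the coverslip probably keep it from rolling. Lipid mobility doesn't reliably compensate. You could mistake one mixed population for two separate ones.

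The imagers can standardise on one method, but you need to sample fresh starts. Before changing the preparation, lift each bead clear, turn the trap off briefly so it tumbles, and retest it on the same microtubule. If all carry both motors and a fraction p of placements go plus-ward, about 2p(1−p) should reverse. Single-motor beads should never reverse. Keep retesting, and enter placements as the number of trials.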